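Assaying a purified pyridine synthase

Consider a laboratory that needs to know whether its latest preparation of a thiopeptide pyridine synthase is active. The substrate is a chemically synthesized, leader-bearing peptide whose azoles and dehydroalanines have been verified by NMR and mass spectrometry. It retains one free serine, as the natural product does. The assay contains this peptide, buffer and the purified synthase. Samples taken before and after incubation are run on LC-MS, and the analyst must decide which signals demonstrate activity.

The signals in this assay arise when the synthase joins two dehydroalanines into a pyridine, closing the macrocycle and expelling water and the leader amide. Each turnover therefore consumes one linear peptide and produces two new peptide species.

A free serine deserves attention when a dehydratase is used to prepare or process the substrate. In the lactazole pathway, prolonged dehydration before the synthase arrives converts a normally retained serine, leaving the product 18 Da light. Supplying both enzymes together after azole formation leaves it 18 Da heavy. The present substrate, however, never encounters a dehydratase. Its dehydration pattern was fixed by synthesis, and the straightforward calculation is correct.

Subtract the mass of the leader amide and 18.011 Da from the substrate mass to obtain the neutral macrocycle. Extract its ions with windows of about 0.1 m/z, along with those of the leader amide and substrate. Loss of substrate accompanied by the appearance of both products demonstrates activity. Confirm the macrocycle against an authentic standard by retention time and fragmentation.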